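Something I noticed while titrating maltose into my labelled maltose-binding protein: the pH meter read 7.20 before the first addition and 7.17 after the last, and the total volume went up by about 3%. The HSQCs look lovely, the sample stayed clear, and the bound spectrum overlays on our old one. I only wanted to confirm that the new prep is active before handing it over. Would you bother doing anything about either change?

No, I wouldn't do anything about either. A change of 0.03 pH units is within ordinary meter variation, and 3% dilution only lowers the signal by about the same amount. The bound spectrum matching your old one shows that the prep is folded and binds maltose.

Go ahead and hand it over. If the titrated sample goes too, label it as containing maltose so that nobody takes it for the apo protein.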